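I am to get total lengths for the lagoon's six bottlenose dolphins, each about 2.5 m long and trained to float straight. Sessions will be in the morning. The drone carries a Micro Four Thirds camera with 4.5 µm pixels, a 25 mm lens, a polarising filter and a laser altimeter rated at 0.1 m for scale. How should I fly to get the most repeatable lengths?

Each length will be a product of two measurements, pixels and distance, and moving closer affects them in opposite ways. Whenever a result is multiplied by a reading with a roughly fixed error, making that reading smaller makes the percentage error larger. The picture can improve while the answer gets worse.

My multiplier is height. If I hover at 16 m for crisp flukes, the rating promises an error of only 0.6%. But the rating doesn't cover a tilting aircraft or bad returns from water. The scatter of lengths from this kind of equipment suggests 0.3–0.4 m, or about 2% at that height, which probably outweighs both marking and posture for a straight animal. I would get lovely photographs whose lengths wander about 5 cm either way.

The best height is near √(Lfs/(kp)), with animal length L, focal length f, height error s and pixel pitch p in metres, and marking error k in pixels. Allowing two pixels, the rating gives 26 m, whereas s = 0.35 m gives 49 m.

So I'll start at 45 m, expecting a third to a half of the spread at 16 m and much the same mean. I'll calibrate the lens, correct for tilt and smooth spurious laser readings. Before fixing the height, I'll photograph a float of known length in separate hovers at several heights to estimate my own s.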